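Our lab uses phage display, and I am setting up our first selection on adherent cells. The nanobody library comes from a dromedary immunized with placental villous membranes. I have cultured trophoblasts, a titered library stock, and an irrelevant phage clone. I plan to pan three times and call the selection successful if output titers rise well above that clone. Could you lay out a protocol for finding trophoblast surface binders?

Calling those rising titers surface binding could leave you with a panel directed mostly against extracellular matrix. Villous membranes can carry matrix, and trophoblasts deposit it, so matrix binders also outperform irrelevant phage. Plastic or collagen lacks most of their antigens. Subtract on trophoblast-made matrix in every round, starting with the first.

1. About a week ahead, grow trophoblasts to 90% confluence. Culture for another 4–6 days with 500 kDa dextran sulfate to encourage deposition, first testing what concentration they tolerate.
2. Decellularize briefly with 0.5% Triton X-100 and 20 mM ammonium hydroxide, using no enzymes. Rinse thoroughly and stain a spare well to confirm that matrix remains.
3. Block this plate and a normally grown, confluent plate for 30 minutes in PBS with 1% BSA. Use that buffer at 4°C for binding and washing.
4. Rock the phage on the matrix for two hours, using enough to cover library diversity amply.
5. Pool the unbound phage with two washes, save a sample for titering, and immediately add the rest to the live cells.
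6. Rock for two hours. Wash at least three times, adding washes if control background is high.
7. Elute by your usual procedure, titer, and amplify the cell output.
8. Wash and elute the matrix plate in the same way, for titering only.
9. Divide output by input for each substrate. Repeat the rounds until cell recovery divided by matrix recovery is well above one and cell recovery clearly exceeds the control.
10. Screen single clones on both substrates, then as soluble nanobodies on live trophoblasts and placental sections. Sections alone can mislead because basement membrane lies directly beneath the trophoblast.

This approach rests on limited yeast display experience, although the problem arises from the antigen and should apply to phage. Check by comparing your starting library with the irrelevant clone on matrix. If both are at background, you can omit subtraction.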